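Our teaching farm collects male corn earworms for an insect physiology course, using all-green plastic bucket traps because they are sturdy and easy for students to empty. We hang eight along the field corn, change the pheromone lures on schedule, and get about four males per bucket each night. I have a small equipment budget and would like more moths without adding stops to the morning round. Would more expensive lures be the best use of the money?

I would spend it on buckets with a green lid, yellow funnel and white base. These can catch roughly two to four times as many males as solid green ones. The moths appear to use sight alongside odor at night, probably responding to brightness against leaves more than to hue. A costlier lure would leave your buckets just as hard to see.

Buy four first, because the evidence is limited and your gain may differ. Pair each with a green bucket, using identical lures and heights, and keep foliage from hiding either. Switch the positions within each pair daily. For every night, express each bucket's catch as a fraction of the pair's total, then compare those fractions and the raw numbers. Count survivors too if the class needs live insects. Replace the remaining buckets if the improvement holds.

If you can borrow cone traps, add them to the rotation, wrapping any wire cones and their collectors in white cheesecloth. Do not assume that white nylon cones will beat your green buckets, as that ranking is unsettled.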